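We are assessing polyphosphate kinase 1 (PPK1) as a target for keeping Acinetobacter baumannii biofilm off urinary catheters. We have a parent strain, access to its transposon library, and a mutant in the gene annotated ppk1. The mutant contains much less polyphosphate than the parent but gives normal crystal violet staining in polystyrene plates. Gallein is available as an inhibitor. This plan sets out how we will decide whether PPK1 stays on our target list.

The enzyme copy that supplies most of a product need not be the copy that controls a phenotype. A. baumannii has two PPK1s. Losing PPK1B lowers polyphosphate but spares biofilm, whereas losing PPK1A does the reverse. Our mutant therefore cannot rule out the family.

1. We will first search our strain's genome by protein similarity, since annotations can miss paralogs. We will list every PPK1, along with other polyphosphate makers such as PPK2, and establish which gene our mutant lacks.

2. We will measure polyphosphate and biofilm separately in a mutant of each paralog. Mutants with normal polyphosphate will stay in the analysis, because discarding them could remove the one that matters. If no single mutant affects biofilm, we will test a combined mutant.

3. All biofilm assays will use translucent cells with matched passage histories, and we will compare fresh and passaged cultures.

4. The parent and every mutant will receive vehicle or gallein, verified against each purified isoform. Dose-response and growth curves around 100 micromolar will identify a dose that spares growth.

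5. We will fit a two-way ANOVA, biofilm = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent and fall no further with gallein, while reading above the assay's floor. A mutant that still responds points to another target, possibly the remaining paralog.

6. We will confirm the assignment by complementation or an independent allele and report it per isoform and endpoint. We will reject PPK1 only after covering all its copies.

The evidence for this division of roles comes from one strain, its mechanism is unknown, and results from other labs are mixed. Anyone following this plan should check it in their own strain through steps 2 and 6. Performance on catheters will need separate testing.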